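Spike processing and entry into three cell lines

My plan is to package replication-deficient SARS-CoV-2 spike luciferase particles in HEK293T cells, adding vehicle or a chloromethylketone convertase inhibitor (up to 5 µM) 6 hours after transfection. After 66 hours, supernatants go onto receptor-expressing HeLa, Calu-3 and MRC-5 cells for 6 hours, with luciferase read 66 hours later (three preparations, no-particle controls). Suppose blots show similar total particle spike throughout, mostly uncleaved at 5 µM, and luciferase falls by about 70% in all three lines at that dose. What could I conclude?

The supernatants could carry inhibitor onto the target cells and block their proteases directly. However, peptide chloromethylketones decay over hours in warm medium, so little of a single 5 µM dose should remain active after 66 hours. The effect most likely arose during particle production.

You could conclude that the inhibitor largely blocks spike processing without reducing the spike recovered in particles, and that these preparations are roughly threefold less infectious per unit of spike in all three lines. That is consistent with convertase cleavage promoting entry, although it does not establish cleavage as the sole cause. The remaining 30% could reflect residual cleaved spike or activation by target-cell proteases.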